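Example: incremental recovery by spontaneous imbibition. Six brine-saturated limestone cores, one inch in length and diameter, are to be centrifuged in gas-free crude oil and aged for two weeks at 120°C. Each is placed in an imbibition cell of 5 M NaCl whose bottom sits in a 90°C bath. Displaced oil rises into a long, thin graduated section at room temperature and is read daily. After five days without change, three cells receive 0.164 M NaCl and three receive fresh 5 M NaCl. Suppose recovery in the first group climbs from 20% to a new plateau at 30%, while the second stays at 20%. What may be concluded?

It helps to put your ten points into volumes. Each core is about 13 mL in bulk, so at roughly 20% porosity it holds around 2 mL of oil. The increment is then about 0.2 mL, which is easily read in a thin graduated section.

Evaporation could make you underestimate recovery, particularly if a steady loss balanced slow production and created a false plateau. But your oil is gas-free and collects at room temperature in a long, narrow tube, with a tiny exposed surface and a long diffusion path. I would roughly expect losses of microlitres, against a signal of 200 microlitres. Both groups would suffer them, and they would not create a rise in just one.

You might also wonder whether the extra oil reflects heating or disturbance during the exchange. Warming 2 mL of oil to 90°C expands it by roughly 0.1 mL, which can contribute to the initial 20%, but that finishes within hours of first heating. Any later cooling, rewarming or dislodging of drops also happens in the cells given fresh 5 M brine, and those yielded nothing more. They also show that extra time alone is insufficient.

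As for timing, salt must diffuse about 1.3 cm to leave the centre of a core. With an effective diffusivity of roughly 10⁻⁶ to 10⁻⁵ cm²/s, that takes days to a few weeks, which suits daily readings continued to a new plateau. The core's small volume of residual brine will raise the surrounding salinity somewhat, but leave it far below 5 M.

You can conclude that switching to 0.164 M NaCl caused additional recovery of about ten percentage points of the original oil in this rock and oil at 90°C. A shift towards water-wetness is a plausible explanation, although recovery alone does not distinguish it from osmotic or other interfacial effects.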